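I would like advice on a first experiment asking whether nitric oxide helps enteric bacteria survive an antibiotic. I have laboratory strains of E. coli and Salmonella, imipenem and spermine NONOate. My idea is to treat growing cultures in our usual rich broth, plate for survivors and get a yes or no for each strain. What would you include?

The same nitric oxide dose can leave imipenem killing almost unchanged in rich broth and rescue most cells in minimal glucose medium. This holds for one strain of each of your species with these reagents. Yours may differ, but a "no" from broth alone would be unsafe.

The main addition is therefore a second medium. Grow each strain in minimal E salts with 0.4% glucose as well as LB with 4% glycerol. At an OD600 near 0.6, dilute about 50-fold into matching medium. Give each culture nothing, 750 µM donor, 12.5 µg/ml imipenem or both. In LB, also try 50 µM CCCP with and without antibiotic as your positive control.

Divide colony counts at 2.5 hours by starting counts, and ask how much the donor improves imipenem survival in each medium. Lack of killing or of CCCP protection calls for troubleshooting, while killing by donor alone calls for a lower dose. Should only CCCP protect, check NO delivery. Then give your yes or no separately for each strain in each named medium.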